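An RNA folded over its own docking sequence cannot attach to a complementary tether. In Capture-SELEX, which collects RNA switches as a ligand releases them from such tethers, that molecule is lost in the wash, however well it regulates. A parallel selection on immobilised ligand can retain it.

The two ends of one transposon insertion are equally abundant in a plant's DNA, yet PCR and sequencing may return ten times more reads from one. Flanking sequence probably affects amplification and alignment. Analysts who insist on seeing both ends discard real insertions.

Both procedures report abundance multiplied by ease of recovery, and the second factor varies with sequence.

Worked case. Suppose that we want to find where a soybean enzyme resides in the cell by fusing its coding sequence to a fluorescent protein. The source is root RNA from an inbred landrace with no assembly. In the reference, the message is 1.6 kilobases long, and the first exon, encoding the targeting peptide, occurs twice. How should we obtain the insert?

A forward primer admits transcripts to the clone collection much as the tether admits RNAs to the selection. Two first exons may then fare as differently as the two insertion ends. Taking the commonest clone could give us a minor targeting peptide, and point to a compartment that holds little of the enzyme.

Inbreeding does not prevent this. Transcripts from duplicated first exons with different 5′ untranslated regions can amplify unequally enough for the primer to choose the majority. Design two non-overlapping forward primers at the outset, one close to the start codon and one farther upstream. Run each separately with the same reverse primer, clone every product size, and sequence about twelve clones per reaction. Accept one sequence if both support it and no alternative recurs, apart from splice variants. Otherwise, sequence the genomic locus, assign the transcripts to copies, and build a fusion for each confirmed form.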